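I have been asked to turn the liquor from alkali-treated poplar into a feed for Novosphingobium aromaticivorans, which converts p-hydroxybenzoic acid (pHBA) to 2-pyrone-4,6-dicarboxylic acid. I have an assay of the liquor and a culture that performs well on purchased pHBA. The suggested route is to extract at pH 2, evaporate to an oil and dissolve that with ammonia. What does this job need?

I need to count cations. That oil apparently carries other acids, so neutralizing it can take about four ammonium ions per pHBA, and the inhibition outweighs any bonus aromatics. I will instead extract twice with equal volumes of ethyl acetate at pH 5.5, back-extract repeatedly into plain water, concentrate the water and neutralize with ammonium hydroxide. Then I will divide measured ammonium by pHBA, both in mM. Pure substrate gives 1, and anything well above that needs repurifying or diluting. The evidence is thin, so I will confirm recovery and conversion myself.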